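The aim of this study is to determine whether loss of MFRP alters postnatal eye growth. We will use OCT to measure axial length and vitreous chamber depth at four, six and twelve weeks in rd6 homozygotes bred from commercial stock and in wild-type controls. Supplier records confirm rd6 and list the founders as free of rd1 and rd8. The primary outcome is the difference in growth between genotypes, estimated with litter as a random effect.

Before breeding, founders will be Sanger sequenced for Pde6b rd10 (exon 13, c.1678C>T), and only noncarriers will be used. Exon 7 assays for rd1 miss this allele, which can occur in purchased rd6 stock. Homozygotes lose the outer nuclear layer by six weeks and develop detachments, which would distort vitreous depth. Its prevalence is unknown, with evidence from only one colony.

Offspring will also receive retinal OCT at four and six weeks in every generation. Severe thinning or detachment in a subset will prompt a search for other mutations before growth differences are attributed to MFRP.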